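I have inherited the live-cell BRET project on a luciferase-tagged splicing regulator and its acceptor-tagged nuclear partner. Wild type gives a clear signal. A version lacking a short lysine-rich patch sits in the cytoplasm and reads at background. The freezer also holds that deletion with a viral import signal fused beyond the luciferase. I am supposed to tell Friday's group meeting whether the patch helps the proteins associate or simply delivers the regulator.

A quick plate with the freezer construct could have me calling the patch dispensable for association when it is not. The viral signal is also short and basic, so it might fill in at the partner, and putting luciferase between the two sites is no guarantee against that. Such mimicry is only a proposal, and the warning rests on limited co-IP evidence, but switching to BRET does not remove the ambiguity.

I need a regulator that enters the nucleus using its own altered patch. If the patch fits the classical monopartite core of four residues, I can preserve basic positions one, two and four for importin and vary position three. I will order an alanine and a conservative replacement there, both without the viral signal. After imaging them and checking expression, I will compare their BRET with wild type and the deletion, then confirm by co-IP.

Lost association in a nuclear mutant would implicate the patch beyond delivery. Unchanged association would leave the basic residues untested. On Friday I will call the question open.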